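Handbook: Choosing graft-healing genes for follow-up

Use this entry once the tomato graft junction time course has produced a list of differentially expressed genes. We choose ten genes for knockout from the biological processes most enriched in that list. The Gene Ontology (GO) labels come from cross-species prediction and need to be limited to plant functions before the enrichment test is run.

1. Start from terms experimentally supported in any green plant, plus plant-only terms, and add their ancestors. Pruning forbidden branches instead can eliminate your best candidates' labels.
2. Judge taxon conflicts individually, because plants use regulation of vasculature development although the regulated process has been restricted to vertebrates. Recompute ancestors after rejecting unsound annotations.
3. Move each disallowed prediction to its most specific allowed ancestors along all paths, so its gene still counts. Record the original.
4. Run enrichment, marking candidates that depend on moved labels, since those labels are hypotheses.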